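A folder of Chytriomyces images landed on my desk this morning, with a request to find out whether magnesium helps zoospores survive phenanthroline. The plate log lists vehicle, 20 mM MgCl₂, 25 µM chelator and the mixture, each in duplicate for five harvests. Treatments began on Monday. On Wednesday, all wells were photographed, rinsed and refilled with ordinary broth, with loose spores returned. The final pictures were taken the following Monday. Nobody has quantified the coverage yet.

I should run the ordinary comparison of coverage on the pictures I already have. I would hesitate if the last ones had been taken with phenanthroline still present, because survivors that cannot grow would then be indistinguishable by area from dead spores. But the log puts every well in ordinary broth from Wednesday onward. Survivors had five days to develop, and the chelator-only wells got the same rinse, so no further bench work is called for.

After checking that the outlined objects are really cells and that magnesium alone was tolerated, I will calculate mixture minus chelator-only area fraction for each date. A beta mixed model can test those differences, using magnesium, chelator, date and their interactions, with wells nested in harvests as random effects. I will adjust for the two comparisons.

Greater final coverage in the mixture would support protection. If the groups match, I will report no detectable benefit at this dose and exposure, noting whether both grew or both failed. Neither outcome identifies the chelator's target.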